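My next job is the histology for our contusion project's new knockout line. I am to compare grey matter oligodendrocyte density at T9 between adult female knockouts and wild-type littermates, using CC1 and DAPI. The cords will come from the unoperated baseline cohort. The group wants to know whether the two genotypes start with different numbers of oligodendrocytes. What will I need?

My first thought is whether I can trust CC1 in grey matter. A day after contusion, it gives a signal in mouse neurons near the lesion, and for that tissue I would want independent proof of identity. But these mice are unoperated. The neuronal signal comes with injury, so CC1 will do its normal job here.

I will have someone code the slides, then take evenly spaced T9 sections from a random start. Both genotypes will go through the same staining run, with our routine secondary-only slide, and I will image them at one exposure.

I will trace the grey matter using the same landmarks each time and count nuclei surrounded by CC1-positive cytoplasm. Dividing total cells by total traced area gives me one density per mouse. I should keep the areas too, in case the knockout cords are smaller. Then I can compare genotypes with the animal as the unit.

CC1 and DAPI are enough, so I will go ahead and count these cells as oligodendrocytes.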